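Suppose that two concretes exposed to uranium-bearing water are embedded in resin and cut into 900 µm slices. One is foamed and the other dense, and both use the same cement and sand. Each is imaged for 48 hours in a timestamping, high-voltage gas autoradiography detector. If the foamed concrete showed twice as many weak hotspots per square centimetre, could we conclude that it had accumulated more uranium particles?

Differences in the natural radioactivity of the ingredients are the obvious objection, but the cement and sand are shared.

The weaker link is that spots are tallied with no test of what produces them. Such a tally includes mimics, and distorts a comparison when one group has more of them. In virus-infected bacterial cultures, for example, mutants unable to build biofilm form clumps that imaging software accepts as biofilm, concealing their defect.

Here the unevenly distributed mimic may be trapped air. Surface pockets in sections thicker than about 100 µm can create weak, nonradioactive spots, probably by electrical discharge. That is only a suspicion for concrete, but foaming supplies many voids, and porosity could be misread as uranium uptake. Spectra cannot be trusted to separate the two, and repositioning a slice carries its pockets along.

The conclusion must therefore wait for each spot's history. Sort its events into about 25 equal periods. A uranium particle should vary only by counting noise. An increase over roughly 4–10 hours followed by a plateau points to a pocket, and a decline points to dust or electronics. Compare the concretes on steady spots alone. If many remain unresolved, polish both slices below 100 µm and reacquire, allowing that some real grains will be lost.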